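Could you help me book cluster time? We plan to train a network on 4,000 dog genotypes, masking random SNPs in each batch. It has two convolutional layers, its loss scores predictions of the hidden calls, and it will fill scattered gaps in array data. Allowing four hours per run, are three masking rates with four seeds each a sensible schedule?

Your only corruption is flagged and leaves the remaining data exact, so I checked what the network is rewarded for. When the task is to match two views of one individual, those exact calls probably serve as a fingerprint. That may be why contrastive ancestry encoders place new dogs much worse with masking alone than with allele flipping.

That shortcut needs a matching task, and yours has none. The network earns credit only by predicting calls it cannot see, which is the very job you want done.

Keep masking, and book 48 hours for the twelve runs. Choose the rate by accuracy on hidden calls in held-out dogs, averaged over seeds.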